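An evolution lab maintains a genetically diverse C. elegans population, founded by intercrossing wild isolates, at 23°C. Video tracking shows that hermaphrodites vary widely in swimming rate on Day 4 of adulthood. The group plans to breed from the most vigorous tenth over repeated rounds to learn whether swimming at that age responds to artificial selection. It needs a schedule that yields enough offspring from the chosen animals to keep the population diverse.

Give the whole cohort one day of FUdR at the onset of adulthood, and withdraw it well before selecting and mating. The reasoning follows from how each generation is produced.

Swimming is scored on Day 4, so only offspring produced after that point can be assigned to chosen parents. Their number is N × f × b, where N is the number selected, f is the fraction that breed, and b is the mean viable brood of those that do.

Hermaphrodites have used most of their sperm by then, so selfing makes f × b very small. Young males supply fresh sperm, and it seems natural to stop there and avoid a DNA synthesis inhibitor. However, transient FUdR can raise the output of aged, mated mothers above that from mating alone. Because treatment comes before you know who the winners are, every animal must receive it.

At 23°C, this gives the following schedule.

1. Bleach gravid adults at hour zero, and grow the eggs on seeded, drug-free NGM.
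2. Move the animals to 25 µM FUdR at hour 48.
3. Wash them onto seeded, drug-free plates at hour 72.
4. Score swimming at hour 144, and collect the best without azide.
5. Mate them with untreated Day 1 males from the same population.
6. Expand the descendants and repeat, treating randomly chosen control populations identically so that drug exposure is not confused with selection for swimming.

The evidence for the gain is slight, its mechanism is unknown, and wild backgrounds may respond differently. Before starting, measure f and b in pulsed and untreated Day 4 animals, each with and without males. For a target of T offspring, collect at least T/(f × b) hermaphrodites, and more if only a few mothers contribute. Do not assume that longer exposure, earlier dosing or later mating will also help.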